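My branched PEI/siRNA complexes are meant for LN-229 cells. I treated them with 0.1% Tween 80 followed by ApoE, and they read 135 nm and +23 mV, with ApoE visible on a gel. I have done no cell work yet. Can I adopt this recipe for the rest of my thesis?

The customary route is to precoat and approve the batch on physical measurements, but those can all look good in polyplexes that cells no longer take up. Tween 80 (polysorbate 80) can cause exactly that, even while increasing ApoE binding.

Make fresh complexes without it, and incubate them with 12.5 µg/mL ApoE for an hour at room temperature. Evidence is limited, so compare both recipes with uncoated complexes and free siRNA, judging by trypan-quenched uptake and knockdown. PEI will probably benefit only slightly, whereas a hydrophobic polymer may benefit considerably more.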